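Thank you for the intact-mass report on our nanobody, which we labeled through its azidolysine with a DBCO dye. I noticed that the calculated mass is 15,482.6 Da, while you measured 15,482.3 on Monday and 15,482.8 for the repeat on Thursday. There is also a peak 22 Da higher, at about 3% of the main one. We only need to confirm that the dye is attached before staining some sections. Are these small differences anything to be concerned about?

No, neither is a concern, and you can go ahead with your staining. The two measurements are 0.3 Da below and 0.2 Da above the calculated mass, or within about 20 ppm, which is normal scatter for an intact protein of this size. The peak 22 Da higher is a sodium adduct, a routine feature of electrospray that has no bearing on how the nanobody performs.

A DBCO dye adds several hundred daltons or more, with nothing lost in the reaction, so matching the calculated mass of the conjugate confirms that one dye is attached. There is no need for another run.

If you haven't already removed the excess dye, pass the sample through a desalting column first, since free DBCO dye can give background on tissue. Around 1 to 5 micrograms per mL is a reasonable starting range for staining, ideally with a section that lacks the target as a control. Keep the stock in small aliquots, protected from light.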